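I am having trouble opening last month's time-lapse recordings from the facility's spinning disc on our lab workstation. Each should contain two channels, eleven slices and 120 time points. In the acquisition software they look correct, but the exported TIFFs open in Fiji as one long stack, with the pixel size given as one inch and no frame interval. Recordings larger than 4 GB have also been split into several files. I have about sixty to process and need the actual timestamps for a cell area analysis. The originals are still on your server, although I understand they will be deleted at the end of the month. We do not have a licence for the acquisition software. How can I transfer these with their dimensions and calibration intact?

Copy the original acquisition folders now, including all companion files and without renaming anything, and ask the facility to postpone deletion until you've checked them. The export probably dropped the metadata, but Fiji's Bio-Formats reads most native formats without a licence.

Use Plugins > Bio-Formats > Importer, choosing Hyperstack, virtual stack and Display OME-XML metadata. Split files usually join automatically. Check for 2,640 planes and the correct pixel size. Actual timestamps normally appear as each plane's DeltaT, which a macro can extract for all sixty using Ext.getPlaneTimingDeltaT.

If that fails, request OME-TIFF exports and timestamp tables from the facility. As a last resort, concatenate your TIFFs, run Stack to Hyperstack (2, 11, 120), check the dimension order and enter the calibration under Image > Properties. You'll still need the timestamps separately.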